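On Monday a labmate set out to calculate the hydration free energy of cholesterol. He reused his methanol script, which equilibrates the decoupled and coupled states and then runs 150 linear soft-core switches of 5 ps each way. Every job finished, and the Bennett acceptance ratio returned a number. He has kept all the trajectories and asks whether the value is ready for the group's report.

Reporting that number now could pass off a poorly converged estimate as a settled one. Methanol displaces little water, whereas rapidly growing cholesterol traps it and ejects it late, dissipating much more work.

Check the overlap of forward and negated backward work, then pilot enveloping distribution sampling with soft-core still enabled:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

Here A is decoupled, B is coupled, and β = 1/kT. The saved equilibrium frames supply the means μ and standard deviations σ of ΔU = U_B − U_A. Two choices matter most: a sliding offset, E = (1−λ)μ_A + λμ_B, and a negative s, initially −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Together they steer ΔU along a steady course, strengthening repulsion whenever water overstays.

Advance λ linearly in both directions, with the offset's motion included in the work. Add E(1) to the A-to-B Bennett value, since the path finishes at U_B − E(1).

Finally, plot the nearest solute–water distance against λ. The two directions should agree more closely than before. If work overlap remains poor, slow the switches.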